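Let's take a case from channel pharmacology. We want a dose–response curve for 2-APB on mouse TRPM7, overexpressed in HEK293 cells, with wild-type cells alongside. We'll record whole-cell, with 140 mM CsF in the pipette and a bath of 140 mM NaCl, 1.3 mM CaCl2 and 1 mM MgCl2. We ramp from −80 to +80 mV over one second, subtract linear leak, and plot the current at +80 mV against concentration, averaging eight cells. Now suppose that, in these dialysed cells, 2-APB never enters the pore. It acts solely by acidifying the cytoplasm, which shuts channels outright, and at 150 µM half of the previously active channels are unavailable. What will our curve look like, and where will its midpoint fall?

I'll start with what the current counts. If acidification shuts channels outright and the survivors conduct normally, current at a fixed voltage tracks the fraction still available. Dialysis could oppose the pH change, but the stated loss already applies to dialysed cells, so I needn't correct for buffering.

Could +80 mV give a misleading potency? It could for a charged blocker sitting partway across the membrane field, but here nothing enters the pore. A one-second ramp is also short beside bulk pH changes, which take roughly tens of seconds. I'd expect about the same fractional inhibition at negative voltages, where divalent block makes the current small and harder to measure.

Next I wonder whether the baseline holds still. Fluoride and dialysis strip away inhibitory Mg²⁺, so TRPM7 runs up over roughly three to five minutes. A 20% rise during dosing would make half inhibition read as 40%. Waiting for a plateau, then allowing each dose a minute or two to settle, should keep that error small.

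Could a large current outrun the clamp? At roughly 2 nA through 2 MΩ of residual series resistance, I lose 4 mV, falling to about 2 mV at half inhibition. Even with steep rectification, that leaves perhaps 53% of the current instead of 50%, moving the midpoint by around a tenth. It would take something like 10 nA with poor compensation to shift it substantially.

So I expect a descending sigmoid against log concentration, with its midpoint near 150 µM, provided high doses close essentially all the channels. Its steepness will reflect both how 2-APB changes pH and how pH closes channels, so it needn't have a Hill slope of one. Wild-type cells should show a much smaller endogenous current that is also inhibited. The curve will look like ordinary block, although its midpoint describes acidification under these recording conditions and is not a channel binding constant.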